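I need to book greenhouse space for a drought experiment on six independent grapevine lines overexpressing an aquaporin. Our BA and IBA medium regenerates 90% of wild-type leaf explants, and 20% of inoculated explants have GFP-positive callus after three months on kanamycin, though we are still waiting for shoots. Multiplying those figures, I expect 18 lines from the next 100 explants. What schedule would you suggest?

Delay the booking, because wild-type regeneration does not predict shoots from selected, infected cells, and your medium may yield none. First compare IAA with IBA on inoculated explants under kanamycin, at 0.1 to 0.5 mg/L in 0.1 increments. Maintain each treatment from preculture through shooting. Prioritize 2.5 mg/L BA with 0.4 mg/L IAA, a lightly supported lead that your comparison must verify. Count independent fluorescent shoots, and book once plants are rooted and confirmed. Even at an optimistic 2%, six lines take about 300 explants on average.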